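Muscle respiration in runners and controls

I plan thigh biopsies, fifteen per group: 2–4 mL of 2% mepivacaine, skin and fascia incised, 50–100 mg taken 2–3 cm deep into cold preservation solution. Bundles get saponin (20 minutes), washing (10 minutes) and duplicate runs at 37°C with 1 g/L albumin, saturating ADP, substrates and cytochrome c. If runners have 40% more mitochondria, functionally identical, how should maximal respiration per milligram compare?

If I picture a mitochondrion in this thigh, its first possible insult is mepivacaine. A 2% solution is roughly 70 mM, and local anaesthetics at millimolar levels can inhibit or uncouple respiration. But the injection is for skin and fascia, while my sample lies 2–3 cm deep, and diffusion covers only about a millimetre in several minutes. Any drug carried in by the needle then meets preservation solution, twenty minutes of saponin, a wash and the chamber volume. Mepivacaine binds reversibly, so these should dilute it by orders of magnitude. To erase the difference, it would have to suppress the runners' respiration by nearly 30% relative to controls, despite identical treatment. I can dismiss that, provided I avoid injecting the muscle itself.

The mitochondrion next loses its blood supply, but is promptly chilled, so its demand collapses. Saponin opens the cholesterol-rich fibre membrane while largely sparing it. On rewarming it receives ADP and substrates, with albumin binding stray fatty acids and cytochrome c covering any outer membrane leak. It should still be capable of its maximal rate.

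Could it then run short of oxygen? The runners' bundles consume it faster, so thick bundles in a depleted chamber would narrow the gap. Small, well-teased bundles with oxygen kept at roughly 250–450 µM, as is usual for this assay, prevent that.

I therefore expect maximal respiration per milligram to be about 40% higher in runners, for example 84 against 60 pmol O2/s per mg, with similar rates once normalised to mitochondrial content.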